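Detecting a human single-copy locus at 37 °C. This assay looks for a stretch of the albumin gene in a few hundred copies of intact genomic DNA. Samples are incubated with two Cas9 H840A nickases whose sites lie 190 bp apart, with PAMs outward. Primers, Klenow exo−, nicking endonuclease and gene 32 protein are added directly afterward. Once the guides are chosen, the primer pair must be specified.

First-round strands apparently end where the opposite Cas9 sits, so they contain nothing for the other primer's flap-binding segment to pair with.

1. Mark each primer's 3′ bases lying between the protospacers, because only this overhang can prime on those strands.
2. Calculate its nearest-neighbor Tm separately, since a whole-primer value can be tens of degrees too generous.
3. Lengthen it until it exceeds 50 °C, typically at 15–25 bases, because gene 32 protein destabilizes the pairing.

This cutoff is empirical. Under different reaction conditions, test a range of lengths.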